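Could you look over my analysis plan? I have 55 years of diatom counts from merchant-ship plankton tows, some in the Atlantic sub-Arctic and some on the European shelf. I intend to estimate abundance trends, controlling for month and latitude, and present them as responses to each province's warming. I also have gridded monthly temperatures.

First establish whether your sampled water warmed. Shifting routes can erase the entire regional trend despite those controls. Expect little or no warming along sub-Arctic tows and better agreement on the shelf, but test both, because the evidence is limited.

For each province, regress gridded temperature on month as a factor, centered latitude and year. Do this once for all cells and months, and once for those sampled, binned and weighted like your diatoms. Compare the year slopes and intervals. Where they disagree, report trends for the sampled locations without crediting regional warming.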